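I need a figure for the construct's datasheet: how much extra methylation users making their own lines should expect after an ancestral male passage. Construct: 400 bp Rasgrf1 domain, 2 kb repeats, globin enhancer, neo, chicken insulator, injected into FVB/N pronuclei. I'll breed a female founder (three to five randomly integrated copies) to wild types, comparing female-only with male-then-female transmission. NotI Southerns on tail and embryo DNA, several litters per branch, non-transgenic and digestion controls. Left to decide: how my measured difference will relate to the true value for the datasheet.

The obvious reading is that the difference between branches estimates the construct's true effect, with more litters tightening the estimate.

However, every animal descends from one founder and, assuming a single locus, carries the same array at the same site. Transgene methylation and its persistence through the germline depend strongly on flanking chromatin, copy number and array structure. Users' lines will differ in all three. The insulator cannot be assumed to remove these effects, and the Southern controls only validate the measurement. Extra litters reduce noise within this line but reveal nothing about variation between lines.

The measured difference therefore estimates the effect at this insertion in FVB/N. It could be above or below the average for new lines, some of which may show no effect, and its error bars will not describe what users should expect. For a general figure, repeat both branches in several independent founder lines (roughly five or more) and report the mean and range. Until then, label the value as a single-line observation and advise users to measure their own.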